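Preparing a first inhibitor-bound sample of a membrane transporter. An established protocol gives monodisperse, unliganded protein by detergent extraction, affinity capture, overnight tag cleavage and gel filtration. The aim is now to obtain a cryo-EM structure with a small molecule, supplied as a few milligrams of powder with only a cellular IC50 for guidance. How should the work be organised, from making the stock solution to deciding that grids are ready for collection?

I would keep the established purification and add the inhibitor to the finished protein, after confirming binding. Weigh about 1 mg and dissolve it in anhydrous DMSO at 10 to 50 mM, allowing for any salt form. Freeze single-use aliquots and keep the remaining powder dry. Test a dilution in your detergent buffer, looking for haze or a pellet after spinning.

A cellular IC50 is only a rough guide to affinity in detergent. Run a thermal shift by nanoDSF, CPM or FSEC at about 1, 10 and 100 µM against matched DMSO, including any ions needed for binding. Dose-dependent stabilization is good evidence. If there is none, try radioligand competition or ITC, since some binders give no shift.

Concentrate the gel filtration peak to around 5 mg/mL and add 100 to 200 µM inhibitor, solubility permitting. Aim for at least a twofold to threefold excess over sites, remembering that 5 mg/mL of a 100 kDa protein is already 50 µM. Add directly from DMSO with prompt mixing, keeping solvent at or below 1%. Incubate for 30 to 60 minutes on ice, or two hours for a tight, hydrophobic inhibitor, then spin for ten minutes at 20,000 g or more.

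If the compound is poorly soluble, binds slowly or binds only in membranes, add it before extraction and keep 1 to 10 µM in every buffer, topping up before freezing. Budget first, since 10 µM in 200 mL uses 1 mg of a 500 Da compound. Do not economize by dosing only at extraction, as even a very tight inhibitor can be absent after drug-free columns. This varies between preparations, so check occupancy before omitting the final dose. Try nanodiscs if detergent prevents binding.

Freeze 3 µL on glow-discharged holey gold grids at 4 °C and 100% humidity, varying protein concentration and blotting for 3 to 5 seconds. Make DMSO-only grids from the same batch as a reference. Collect when you have evidence of binding, enough squares with thin ice and separate particles, and a few hundred pilot movies giving 2D classes with clear helices in several orientations. Occupancy itself can only be judged in the refined map.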